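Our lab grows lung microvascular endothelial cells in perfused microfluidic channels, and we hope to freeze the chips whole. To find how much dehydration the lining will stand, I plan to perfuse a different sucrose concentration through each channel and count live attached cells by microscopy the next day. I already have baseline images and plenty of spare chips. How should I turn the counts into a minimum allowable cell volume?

Pair every sucrose channel with an NaCl channel at matching osmolality. Endothelial linings may suffer more in sugar than in nominally equivalent salt, so sucrose by itself could make you blame shrinkage for other losses. Support for this is limited and inconsistent across labs, and the pairs will show whether it holds in your chips.

Cover 500 to 4000 mOsm/kg at intervals of 500, using one HEPES saline containing calcium and magnesium. Measure the osmolalities, as ideal calculations make the strongest sucrose roughly 30% too concentrated. Perfuse for 15 minutes, return to isotonic conditions, and count after 24 hours of culture. Divide each channel's fraction of cells remaining alive by that of isotonic channels flushed identically.

Keep flow gentle, because viscous sucrose raises wall shear at a given flow rate. If the curves split, look for stripped cells, although that explanation is unproven.

Take an osmolality at which neither curve has fallen appreciably. Dividing isotonic osmolality by it gives your minimum osmotically active fraction, which you should validate through full cryoprotectant loading and washout.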